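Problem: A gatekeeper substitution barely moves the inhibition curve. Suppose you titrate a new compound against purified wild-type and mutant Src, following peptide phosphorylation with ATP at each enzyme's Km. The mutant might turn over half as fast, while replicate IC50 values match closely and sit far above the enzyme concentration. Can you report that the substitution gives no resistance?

Yes. Missing resistance becomes hard to interpret when the readout is cell growth, because cells carrying a weakened kinase may differ in more than drug binding, as with CDPK1 in malaria parasites. Your wells contain purified enzyme, so the curves measure inhibition of Src directly and the ordinary comparison applies.

Express each enzyme's rates as a percentage of its own vehicle control, fit both curves, and divide the mutant IC50 by the wild-type IC50. With a ratio close to one, report that this substitution does not protect Src from the compound.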